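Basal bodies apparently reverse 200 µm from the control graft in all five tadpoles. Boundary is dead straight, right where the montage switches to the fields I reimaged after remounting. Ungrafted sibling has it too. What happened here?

The reimaged fields are almost certainly rotated or mirrored relative to the originals. A biological boundary wouldn't follow your montage seam or appear in an ungrafted sibling, and you can probably rescue the data.

There are three likely causes, in this order:

1. The specimens went back on the stage turned through 180°. Both the anteroposterior and dorsoventral directions will be reversed. Rotate the new fields, or add 180° to their angles, allowing for each specimen's exact mounting angle.
2. The specimens were turned over, so you imaged the opposite flank or viewed dissected skin from underneath. The anatomy will look mirrored. Skin viewed from behind can be reflected digitally, but the opposite flank contains different cells and needs reimaging.
3. The scan rotation, export settings or angle convention changed between sessions. Compare the metadata, then process both batches identically. If the raw images agree and only the plotted angles differ, the fault is in the processing or analysis.

The quickest way to tell is to open raw images from both sessions where they overlap, starting with the sibling. Find three landmarks forming an uneven triangle, such as pigment cells or distinctive groups of ciliated cells, and see whether rotation alone superimposes them or you also need a reflection. Choose the correction from those landmarks, since choosing it to make the basal bodies agree would be circular. The same cells should then give the same angles in both sessions. Repeat for each tadpole, working on copies.

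If there is no usable overlap, reimage a continuous strip from the graft to well beyond 200 µm in one sitting. The reversal should disappear. If the samples have faded, analyse each session against its own anatomical landmarks and omit fields you can't orient.

For future runs, mount anterior left and dorsal up, and take a low-power overview every time you remount. Check any experimental grafts reimaged in that session too, because the same error there could pass for a result.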